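**When a treatment does two things**

A sixteenth of the customary dose of clodronate liposomes, injected into a mouse's abdomen to kill the macrophages there, still removes most liver macrophages within a day. The particles drain into the blood, so an outcome attributed to the cavity's cells may belong partly to the liver's.

Ranolazine blocks a sodium current that prolongs the heart's action potential. In mouse heart cells it nevertheless makes the action potential longer, probably by affecting additional currents, and the sodium current's role appears reversed.

The mechanisms differ, but each measurement includes an uncounted effect, which can enlarge or oppose the intended one.

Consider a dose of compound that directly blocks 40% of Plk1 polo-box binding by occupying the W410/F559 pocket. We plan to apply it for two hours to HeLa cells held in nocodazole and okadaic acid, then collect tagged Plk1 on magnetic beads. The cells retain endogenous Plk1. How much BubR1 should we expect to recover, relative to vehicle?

Answering 60% assumes that nothing else governing recovery changes, yet inhibition can spread to coupled processes. The counterpart of the liver cells and the additional currents is Cdk1, which creates BubR1's docking site and is activated with Plk1's help. As with clodronate, the effects would reinforce each other. If indirect loss halves recovery, only 30% remains, and a 40% block looks like 70%.

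Cdk1-primed partners can indeed lose a third to over half of their recovery without competition, probably through this feedback, and neither additive guarantees protection. Because experience differs among laboratories, treat the lower recovery as a possibility to test. Run F559D bait in parallel, first confirming that it binds phosphopeptide and resists the compound. Any BubR1 that it loses is not directly displaced. Measure the block itself with phosphorylated PBIP1/CENP-U, which Plk1 primes. Provided that its shifted form persists in the input, recovery per bait should be near 60% on wild type and near 100% on F559D.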